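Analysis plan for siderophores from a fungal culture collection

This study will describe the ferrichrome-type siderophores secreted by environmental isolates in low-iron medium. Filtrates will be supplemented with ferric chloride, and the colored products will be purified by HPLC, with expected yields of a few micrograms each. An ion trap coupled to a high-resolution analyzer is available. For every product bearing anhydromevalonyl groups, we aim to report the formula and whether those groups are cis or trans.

The products will be collected as iron complexes, a form in which both geometries yield similar fragments. Geometry will therefore be read only from iron-free ligands.

Aqueous aliquots will receive excess 8-hydroxyquinoline (60 °C, 30 minutes), followed by five chloroform extractions and C18 desalting of the aqueous phase. After verifying a 52.91 Da decrease, we will fragment [M+H]⁺ at several normalized collision energies centered on 35%.

A product will be scored trans when a rich spectrum includes strong loss of internal hydroxyornithine (130.074 Da) with all three acyl groups retained, typically above half the base peak. It will be scored cis when a sparse spectrum is dominated by one to three losses of 112.052 Da. Every 130 Da loss will be measured at a resolving power near 100,000, since cis compounds show minor loss of acyl plus water (130.063 Da).

These criteria have limited validation and none for mixed cis/trans molecules or other siderophore families. Results will be reported as MS/MS assignments, and intermediate cases will await authentic standards.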